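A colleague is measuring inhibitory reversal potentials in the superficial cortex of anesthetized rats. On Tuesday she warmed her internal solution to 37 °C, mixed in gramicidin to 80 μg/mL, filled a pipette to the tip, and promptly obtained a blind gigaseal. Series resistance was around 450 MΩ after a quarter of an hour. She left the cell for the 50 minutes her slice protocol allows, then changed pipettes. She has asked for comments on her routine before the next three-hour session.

Set a provisional deadline of 10 minutes from the gigaseal, and change pipettes if series resistance is still above 100 MΩ. With gramicidin this warm, fresh, and concentrated, usable patches in living mouse cortex open within that time, and the stragglers reportedly never become usable. If rats behave similarly, her slice allowance spent 40 unnecessary minutes on Tuesday's cell. Three such waits would throw away two hours.

She should start a timer at sealing and deliver a −10 mV step every 30–60 seconds. Ten divided by the transient's peak in nA gives the resistance in MΩ. Recording can begin once this levels off under 100 MΩ. A gentle decline at several hundred megohms is no reason for a long extension.

The deadline rests on limited experience in mice, so she needs to check that it transfers. She should plot resistance against time for all her early attempts, failures included. If most fail, she should remake the solution first. If good patches only just meet the deadline, she can follow a few slow ones further, and lengthen it only if they give usable recordings.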